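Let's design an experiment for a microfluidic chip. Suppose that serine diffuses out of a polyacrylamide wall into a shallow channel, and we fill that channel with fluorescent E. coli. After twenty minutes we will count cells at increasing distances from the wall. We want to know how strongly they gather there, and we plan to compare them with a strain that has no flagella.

You might expect that strain to lie evenly. But around an agarose plug in a shallow chamber, non-swimming ∆fliC E. coli are missing from the zone beside the gel at twenty minutes. That isn't repulsion, and dividing by those counts exaggerates attraction. Whether our chip does the same is unsettled, so image non-swimmers and their parent separately at buffer-only walls, floor to ceiling, on loading and twenty minutes later. For the baseline, start with swimmers of matching background: wild type facing buffer, and ∆tsr, which cannot sense serine, facing serine.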